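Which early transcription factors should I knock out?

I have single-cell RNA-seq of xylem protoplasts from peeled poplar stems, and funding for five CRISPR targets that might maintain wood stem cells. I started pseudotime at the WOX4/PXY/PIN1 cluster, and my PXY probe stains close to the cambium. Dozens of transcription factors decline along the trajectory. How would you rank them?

Best answer: Verify your root before ranking, or you could spend all five knockouts on ray genes. Peeling removes most initials, and ray parenchyma, an endpoint, can top those markers. Your probe cannot exclude this, since rays also lie beside the cambium.

Get transcriptomes of laser-captured rays, fibers and vessels. Match clusters by both genome-wide correlation and overlap of enriched genes. Seek ray and fusiform origins among the leftover clusters, rerun pseudotime, and shortlist factors peaking there. Reports vary between groups, so see whether your current root actually matches rays.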